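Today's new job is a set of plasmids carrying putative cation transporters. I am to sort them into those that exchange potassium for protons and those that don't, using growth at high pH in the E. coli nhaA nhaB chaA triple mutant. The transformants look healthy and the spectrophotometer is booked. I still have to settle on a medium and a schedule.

My instinct is to supply plenty of substrate, but potassium also protects the mutant itself. At the customary 87 mM KCl, my negatives would grow at pH 8.0. Going to 8.5 to stop them could cost me real hits.

So I'll add no KCl and hold the pH at 8.0. A litre needs just 10 g tryptone, 5 g yeast extract and 100 mM HEPES–Tris, with no NaCl, NaOH or KOH. Starters grow without KCl at pH 7.0 to OD600 1.0 and go in at 1%. I'll wait a full 24 hours at 37 °C before reading.

I'll believe the sorting only if all strains grow at pH 7.0, a known K⁺/H⁺ antiporter grows at 8.0, and both empty vector and a Na⁺(Li⁺)-only antiporter fail there. Failing that, I'll find the mildest pH between 7.5 and 8.5 that splits them.

This recipe hasn't been widely tested. Misses get another try with 87 mM KCl in case their affinity is low, and hits get checked in everted vesicles.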